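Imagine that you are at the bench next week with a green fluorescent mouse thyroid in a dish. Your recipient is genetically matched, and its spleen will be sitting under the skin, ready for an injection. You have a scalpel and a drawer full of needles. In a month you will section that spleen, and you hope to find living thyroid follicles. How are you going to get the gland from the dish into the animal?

Make your pieces 0.7 mm across, and pick up the 20G needle. I know that sounds coarse. You have all learned about diffusion, so you want tiny fragments and a delicate needle. But put 0.2 mm fragments into that spleen through a 26G, and a month later they have vanished. Put in half-millimeter to 0.7 mm pieces through a wider bore, and you find intact follicles. Even the 0.7 mm ones have a blood supply in roughly two days.

Did you notice that I changed two things? The trouble might lie in the mincing, or it might lie in getting the fragments in and keeping them there. Happily, the same choice covers both possibilities.

Now, laboratories differ in what they see, so test this in your own hands. Hold the needle at 20G and the tissue mass constant, and vary only the size. Verify in some animals the next day that the tissue arrived, then score the others at four weeks. Until that comparison tells you otherwise, cut to 0.7 mm.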